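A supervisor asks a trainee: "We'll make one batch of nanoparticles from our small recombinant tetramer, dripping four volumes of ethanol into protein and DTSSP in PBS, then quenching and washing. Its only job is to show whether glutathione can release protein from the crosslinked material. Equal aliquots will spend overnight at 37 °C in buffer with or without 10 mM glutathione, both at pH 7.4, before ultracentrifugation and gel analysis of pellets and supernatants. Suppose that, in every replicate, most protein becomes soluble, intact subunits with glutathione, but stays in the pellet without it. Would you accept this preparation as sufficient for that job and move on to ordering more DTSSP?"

Ethanol desolvation followed by crosslinking is most familiar with albumin, which tolerates the solvent and offers plenty of lysines. A small recombinant tetramer might behave differently. It could aggregate irreversibly in 80% ethanol, or take up crosslinks mainly within each tetramer and redissolve on washing. DTSSP is also normally used in water, so I cannot assume that it reacts efficiently as the protein and salts come out of solution.

The supposed result answers the practical side of those worries. Material that survives washing and stays in the pellet overnight at 37 °C is not simply a reversible precipitate. Material that mostly dissolves with glutathione is not dominated by irreversible aggregates. Both aliquots come from the same batch and receive the same incubation, so spontaneous leakage cannot explain the difference.

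Could glutathione be acting through acidity? At 10 mM it can pull down the pH of a weak buffer, but both conditions are at pH 7.4. Could the gel create the apparent release? Reducing sample buffer would cleave DTSSP, but the pellet and supernatant are separated before that step, so it cannot move protein between them. Ultracentrifugation makes suspended particles an unlikely source of most of the soluble protein, and intact subunits argue against proteolysis.

If the protein has cysteines, its own disulfides might help hold the material together. That would matter for a claim that release occurs solely through DTSSP cleavage, but glutathione would still be releasing protein from this material. Likewise, the subunits may be unfolded and will carry remnants of the linker, yet recovery of active tetramer is not part of the job. One batch says little about manufacturing reproducibility, but it can show that release is possible.

I see very little risk of a false conclusion on that narrow question, so I would accept the preparation and order more DTSSP.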